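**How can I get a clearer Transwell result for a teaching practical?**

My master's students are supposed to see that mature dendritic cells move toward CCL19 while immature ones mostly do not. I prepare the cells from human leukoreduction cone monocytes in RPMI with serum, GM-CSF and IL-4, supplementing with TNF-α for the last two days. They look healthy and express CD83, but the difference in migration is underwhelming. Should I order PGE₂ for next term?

**Accepted answer**

Get rid of the IL-4 when you start maturation, and carry on with just GM-CSF and TNF-α. Try that before buying anything. With TNF-α as the stimulus, IL-4 holds down CCR7, the receptor for CCL19, and you can lose up to nearly half your migration. Merely leaving it out of the last feed is unlikely to work, since a residue of 1 ng/mL is enough to reduce CCR7.

1. At the end of differentiation, recover the whole culture. Many of the cells float, so centrifuge the medium before discarding it.
2. Give the pellet two or three large-volume washes in RPMI without cytokines. Do not skimp here.
3. Resuspend in new RPMI plus 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Make sure nobody uses the premixed differentiation bottle or swaps in IL-13, which suppresses CCR7 too.
4. Harvest 48 hours later. Two days without IL-4 will not kill the cells or undo their differentiation, and you can confirm their identity with CD1a and DC-SIGN.
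5. Add CCR7 and CD25 to your panel. Cells kept in IL-4 often display CD83 without either one, so your current stain may be falsely reassuring. After withdrawal, around half may express both.
6. Set up 8 µm inserts in RPMI with 1% human albumin, put 500–1000 ng/mL CCL19 underneath, and count after five hours.
7. For every preparation, calculate specific migration as cells crossing toward CCL19 minus cells crossing toward medium. A shared blank can mislead because IL-4 may raise spontaneous movement.

Rehearse before term by maturing each donor's cells both ways, next to an immature control. The benefit differs between people, and the advice has only one laboratory's in vitro work behind it. Whether withdrawal matches or adds to PGE₂ is unsettled, and you should expect little CCR7 benefit if you switch to LPS or CD40L.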